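A memory researcher would naturally assume that someone who calls a lookalike picture "new" has spotted the change. But people also say "new" when the original never comes to mind, so forgettable pictures earn undeserved credit. When a score has two sources, groups can be ranked by the wrong one.

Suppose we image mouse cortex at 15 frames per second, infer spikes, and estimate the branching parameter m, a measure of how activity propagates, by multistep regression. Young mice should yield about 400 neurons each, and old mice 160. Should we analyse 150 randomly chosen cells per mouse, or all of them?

Our groups differ in how much we observe, and if that feeds the score, it will pass for biology. Cell yield could do for m what forgetting does for picture scores, making old cortex seem further from criticality.

The direction is a fact about this estimator: summing a fixed subset of neurons into slow frames biases m downward, severely below roughly 100 cells in one model. For mouse cortex, that is a suspicion to check.

So prefer the common count. Refit random subsets of several sizes, plot m against count, and confirm, blind to age, that the curves level off by 150. Then average many draws per mouse. If the curves still climb, seek more cells and treat the estimates as probable lower bounds.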